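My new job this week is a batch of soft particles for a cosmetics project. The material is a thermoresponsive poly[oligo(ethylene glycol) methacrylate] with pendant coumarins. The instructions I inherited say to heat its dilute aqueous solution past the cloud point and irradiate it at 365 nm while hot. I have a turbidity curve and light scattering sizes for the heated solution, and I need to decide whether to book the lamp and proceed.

The scattering comes from chains gathering as they lose their hydration, and those aggregates become permanent only if bonds form inside. That would worry me with a small dithiol and amine, which may stay in the water unless co-precipitated with the polymer from tetrahydrofuran. My coumarins, though, are attached to the chains and dimerize under light without added reagents. Collapse brings them closer together. I will heat in water and irradiate as written, then make the routine check that the particles swell on cooling and shrink on rewarming.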